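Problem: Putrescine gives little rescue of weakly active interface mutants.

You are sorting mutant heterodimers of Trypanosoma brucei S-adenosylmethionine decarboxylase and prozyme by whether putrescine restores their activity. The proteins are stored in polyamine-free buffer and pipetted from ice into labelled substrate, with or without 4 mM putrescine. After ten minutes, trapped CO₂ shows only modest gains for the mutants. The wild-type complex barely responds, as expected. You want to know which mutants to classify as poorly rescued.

Likely cause: The reactions may have ended before activation was complete. This enzyme appears to respond slowly even to millimolar putrescine, reportedly reaching maximal stimulation after two hours at 37°C with no change in basal activity. Starting with untreated protein can therefore make a responsive mutant look weak. The wild-type complex offers little reassurance, since it gains only about 1.2-fold, whereas some impaired complexes can gain 20- to 40-fold.

Remedy: Give the protein time with putrescine before it meets substrate.

1. Dilute each complex into 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Begin near 50 nM for wild type. Impaired complexes may need up to 15 µM.
2. Split each sample. Bring one half to 4 mM putrescine and add matching buffer to the other.
3. Cap both halves and incubate them for two hours at 37°C. This is the essential change.
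4. Add a small volume of prewarmed labelled substrate, keeping the putrescine concentration constant. Seal at once with the CO₂ trap fitted.
5. Quench with acid within the linear range, collect the CO₂ and count it.
6. Subtract blanks and divide the treated rate by the untreated rate. If you vary substrate, compare kcat/Km.

Verification: Two hours is a working condition, and neither the minimum wait nor the error from skipping it is established. For a responsive mutant, run short assays on both halves after 0, 30, 60, 120 and 180 minutes. If the rise looks exponential, fit v(t) = v∞ − (v∞ − v₀)exp(−kt), where t is the waiting time, v₀ the starting rate and v∞ the plateau. A wait of 3/k delivers 95% of the increase. Shorten the incubation for any mutant whose putrescine-free rate falls, because that loss would exaggerate rescue.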